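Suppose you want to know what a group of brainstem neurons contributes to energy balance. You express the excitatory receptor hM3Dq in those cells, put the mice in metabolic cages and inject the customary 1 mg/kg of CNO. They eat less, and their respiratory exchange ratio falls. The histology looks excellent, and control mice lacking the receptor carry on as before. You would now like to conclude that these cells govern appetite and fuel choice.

Before you do, turn the dose down. Driven that hard, the neurons themselves can induce something resembling torpor, which gives both results and passes your controls. Run vehicle, 0.03, 0.1, 0.3 and 1 mg/kg. Follow energy expenditure hourly, because daily means hide brief dips, and check body temperature at zero, two and twenty-four hours. Draw your conclusions from the lowest effective dose that leaves both intact. It may be near 0.03, but circuits will probably differ. If no such dose exists, report the suppression together with the feeding and fuel effects.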